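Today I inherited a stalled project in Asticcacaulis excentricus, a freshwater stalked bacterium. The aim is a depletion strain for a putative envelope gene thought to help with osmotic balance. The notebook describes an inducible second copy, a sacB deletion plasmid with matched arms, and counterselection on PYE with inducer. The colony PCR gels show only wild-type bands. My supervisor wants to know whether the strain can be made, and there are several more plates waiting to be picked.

Colony PCR counts only the recombinants that survived construction. Matched arms may generate about half deletions, yet leave almost none on the plate if the medium works against them. Picking the remaining plates would just sample the same survivors.

Caulobacter OpgH depletion strains can be unrecoverable in low-osmolarity PYE but obtainable in M2G, even though they later grow normally in PYE with inducer. The osmotic explanation is unproven and may not extend to my organism, so I will test the medium directly.

First I will confirm that the parent grows in M2G. Then I will repeat the construction in M2G and PYE side by side, with inducer in both. Each set will stay in its own medium from transformation recovery through selection, outgrowth, sucrose plating and patching, with extra days allowed for minimal plates.

I will genotype about 24 resolved colonies per medium using outside primers. No hits means a frequency below roughly 12%, and blanks in both would send me to check complementation. Any positive gets an inducer-dependence test, and I will build its derivatives in whichever medium worked.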